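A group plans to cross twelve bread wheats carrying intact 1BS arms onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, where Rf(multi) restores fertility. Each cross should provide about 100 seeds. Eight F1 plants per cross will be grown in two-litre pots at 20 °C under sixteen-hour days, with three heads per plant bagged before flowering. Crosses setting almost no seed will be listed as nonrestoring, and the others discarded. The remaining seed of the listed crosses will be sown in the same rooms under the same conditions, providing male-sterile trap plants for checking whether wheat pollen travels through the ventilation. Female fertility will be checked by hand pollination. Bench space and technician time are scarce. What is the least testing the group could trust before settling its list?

What does the list need to predict? I need it to identify crosses whose remaining plants will set almost no seed on their own, yet will set seed when pollen arrives. It need not establish why.

Does an intact 1BS arm mean every cross will be restored? No, because the arm need not carry an effective Rf(multi) allele. Bagged seed set tests the outcome directly, though I cannot promise that any cross will qualify.

Could empty heads mislead me? Female sterility would give the same result and make a useless trap, but hand pollination already checks that. The pots, temperature or day length might suppress a weak restorer, which would matter if I were assigning genotypes or predicting field behaviour. Here, siblings will grow in the same rooms under the same conditions, so sterility that depends on those conditions still serves.

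Might the bags themselves prevent seed set? I think that unlikely at 20 °C, since fertile wheat readily selfs inside ordinary crossing bags. Could stray pollen make a sterile cross look fertile? Bagging before flowering guards against that.

Are eight plants enough? With inbred parents, each F1 should be essentially uniform. Even if a parent were heterozygous and half its offspring were restored, my chance of missing them all would be (1/2)^8, or 1 in 256. Three heads per plant also sample variation among tillers, and about 100 − 8 = 92 seeds remain per cross.

Would pollen staining, markers or a second environment change my choice? They might explain the sterility or show how widely it holds, but this use requires neither. Wrongly discarding a cross also costs little, provided another qualifies.

What, then, is the least I would trust? I would run the single round as planned, with its hand-pollination check, and settle the list without further testing. I expect the listed crosses to remain almost completely male-sterile in the next sowing, and I am quite confident because the test so closely matches their intended use.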